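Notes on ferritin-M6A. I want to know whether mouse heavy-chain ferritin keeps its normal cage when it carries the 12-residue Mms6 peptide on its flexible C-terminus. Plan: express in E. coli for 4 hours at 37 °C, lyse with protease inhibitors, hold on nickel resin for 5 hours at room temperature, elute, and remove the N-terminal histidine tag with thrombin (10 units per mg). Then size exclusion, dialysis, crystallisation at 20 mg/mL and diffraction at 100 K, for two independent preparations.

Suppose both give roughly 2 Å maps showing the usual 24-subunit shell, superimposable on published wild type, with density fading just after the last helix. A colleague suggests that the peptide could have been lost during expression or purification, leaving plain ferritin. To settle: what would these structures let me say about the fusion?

Fading density fits either a mobile peptide or a missing one, so the question is whether wholesale loss is plausible. Ferritin's C-termini normally face a cavity about 8 nm across, roughly 270 cubic nanometres. Twenty-four peptides of about 1.3 kDa need roughly 40 cubic nanometres, so crowding need not force them outside.

Proteolysis would have to remove most copies to leave essentially plain ferritin. Subunits probably assemble within minutes during expression, after which proteases several nanometres wide face channels only about 0.4 nm across. The five hours on resin therefore expose mainly the outer surface, following lysis with inhibitors. Thrombin at 10 units per mg is roughly one molecule per several hundred subunits, enough for the external tag, but it is equally excluded, and the acidic peptide is a poor substrate. Minor clipping is possible, but near-complete loss is unlikely. The native tail is itself usually disordered, so the density ends where expected for an intact fusion.

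The structures support the conclusion that ferritin-M6A forms the normal 24-subunit cage, with no appreciable change to the shell at 2 Å. The peptide is most likely present and disordered inside, although the maps establish neither its position nor its conformation. An intact mass from dissolved crystals would answer the colleague directly.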